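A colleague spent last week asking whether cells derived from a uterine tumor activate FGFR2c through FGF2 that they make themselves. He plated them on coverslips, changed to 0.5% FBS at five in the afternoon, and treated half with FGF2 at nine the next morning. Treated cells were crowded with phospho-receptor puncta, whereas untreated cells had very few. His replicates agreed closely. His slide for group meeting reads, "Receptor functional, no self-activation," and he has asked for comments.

The first half of the slide is supported, but the second is premature. FGF2 production can depend on serum, so those 16 hours may have removed the very ligand he was asking about. His positive control cannot reveal this, because it supplies that ligand from a tube. He needs to look at cells in their normal 10% FBS and measure their FGF2 in both media.

For the repeat, he should grow coverslips for roughly two days to 60–70% confluence, wash them, and divide them between fresh 10% FBS and 0.5% FBS for 16 hours. Each group needs four treatments during the closing half hour: vehicle, FGF2 at 10 ng/mL with vehicle, infigratinib at 300 nM, and the two together. Heparan sulfate should be present throughout at 5 µg/mL. Further full-serum coverslips should receive neutralizing anti-FGF2 or matched IgG overnight, titrated from a starting dose of 25 µg/mL and from a species the probes will not bind.

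After 30 minutes in 4% paraformaldehyde, he should perform proximity ligation with FGFR2 and phospho-FGFR antibodies, using each alone as a control. He should then set puncta per nucleus beside FGF2 staining of unstimulated coverslips from each group.

If fed cells show FGF2 and inhibitor-sensitive puncta, and both fade on starvation, his first attempt probably interrupted a loop. A weak response to extra FGF2 in fed cells could just mean near-maximal activation. To address stimulation by serum itself, he should test whether puncta outlast washing and 30 minutes in low serum. Neutralization then identifies the ligand, and knockdown tests its source.

This masking is not widely documented, and labs using other cells have mixed findings, including FGF signaling that continues without serum. Only the paired comparison will tell him about his cells. If their FGF2 survives starvation, his negative stands.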